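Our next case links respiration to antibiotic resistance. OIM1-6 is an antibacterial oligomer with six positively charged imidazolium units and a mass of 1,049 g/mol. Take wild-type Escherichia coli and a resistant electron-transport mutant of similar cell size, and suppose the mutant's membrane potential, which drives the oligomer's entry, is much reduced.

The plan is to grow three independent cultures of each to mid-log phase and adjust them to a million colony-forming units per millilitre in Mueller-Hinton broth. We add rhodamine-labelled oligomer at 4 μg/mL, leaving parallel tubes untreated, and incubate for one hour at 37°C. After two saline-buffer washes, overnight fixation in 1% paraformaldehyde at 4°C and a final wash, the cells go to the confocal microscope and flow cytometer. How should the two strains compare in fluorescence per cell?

If this comparison misled you despite clean untreated tubes, I would look first at what the fluorescence represents, since those tubes only measure background. Rhodamine could alter entry, and some rhodamines follow membrane potential themselves. To dictate the result, though, the tag would have to override six positive charges, or free dye would have to supply much of the signal. With a purified conjugate, neither is likely. The tag may shift absolute uptake, but both strains receive the same molecule.

The other unseen step is washing and overnight fixation, when membrane potential collapses and oligomer could escape. Erasing the difference would require losing most of the internal pool, leaving mainly surface-bound label. A hexacation crosses membranes poorly and binds nucleic acids and other anions strongly, so much of it should stay. Surface binding in both strains will probably narrow the ratio, and your confocal images will help distinguish a bright rim from a filled cell.

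Expect the wild type to be clearly brighter per cell, with the mutant's distribution shifted lower but probably still above its untreated background. Given their similar size, that supports reduced potential-driven uptake in the mutant, although the fluorescence ratio won't be a direct measure of the difference in potential.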